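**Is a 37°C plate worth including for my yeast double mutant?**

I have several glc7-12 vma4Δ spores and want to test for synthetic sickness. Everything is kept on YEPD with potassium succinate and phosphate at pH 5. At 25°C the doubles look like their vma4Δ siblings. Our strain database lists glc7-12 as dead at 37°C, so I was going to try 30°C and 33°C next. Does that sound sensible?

Most people would start by hunting for a semipermissive temperature, assuming that 37°C kills everything carrying glc7-12. On your plates, that could mean skipping the informative condition. YEPD buffered to pH 5 suppresses glc7-12, so expect that single mutant to grow at 37°C, perhaps with smaller colonies than wild type. The double mutant is the one that should barely grow. The ubiquitin ligase allele rsp5-1 follows the same pattern.

First put wild type and glc7-12 on both plain and buffered YEPD at 25°C and 37°C. The evidence comes from one laboratory, so it is worth confirming in your strains. At 37°C the mutant should grow only on the buffered plate. Growth on both would make me question the stock or the incubator.

Then spot all four genotypes side by side at pH 5, using independent spores, and confirm vma4Δ by poor growth at pH 7.5. Multiply the single mutants' fitnesses relative to wild type. A double mutant that falls well short of that value is synthetically sick.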